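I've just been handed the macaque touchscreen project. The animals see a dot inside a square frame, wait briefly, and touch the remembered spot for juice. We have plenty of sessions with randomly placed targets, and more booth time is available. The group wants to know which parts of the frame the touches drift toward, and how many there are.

The natural first move is fitting four prototypes, perhaps at the corners. Either way I'd be supplying the count, and could miss regions. I need the whole density, so I'll chain trials: 500 random starts, each touch becoming another animal's target, for roughly 20 steps or until stable. Then I'll smooth the endpoints with a Gaussian at 0.025 of image width. I expect uneven concentrations near edges and vertices, but that expectation comes from humans, and I'll be reusing animals, so I'll compare within-animal chains too. Before quoting any count, I'll vary exposure and smoothing.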